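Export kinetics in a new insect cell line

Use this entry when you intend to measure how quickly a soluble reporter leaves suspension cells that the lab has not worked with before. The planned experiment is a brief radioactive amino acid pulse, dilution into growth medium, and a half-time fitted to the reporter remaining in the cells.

1. Split one pulse among plain dilution, dilution with cycloheximide, and washout with excess unlabeled amino acids. In some trypanosome lines, signal grows after dilution and obscures early loss. Does translation keep adding label there? Probably so, which makes your cells worth checking.
2. Measure TCA-precipitable counts and cell-plus-medium reporter at 0, 10, 20, 30 and 60 minutes to expose any gain.
3. Compare later decay rates to detect drug effects on export.
4. Without a gain, stay with dilution. With one, choose a treatment that prevents it while preserving later kinetics.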